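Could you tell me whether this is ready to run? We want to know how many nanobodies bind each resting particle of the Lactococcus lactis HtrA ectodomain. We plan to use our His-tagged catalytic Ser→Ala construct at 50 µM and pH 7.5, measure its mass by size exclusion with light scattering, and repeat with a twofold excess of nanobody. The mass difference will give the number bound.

The arithmetic is fine, but the particle you will weigh has been altered for convenience, while the answer is meant to describe the original. Switching off one property of a protein doesn't guarantee that the others stay put, and the altered sample alone cannot reveal which have moved.

Your count depends on the number of HtrA subunits per particle. In at least one Gram-positive HtrA, the Ser→Ala ectodomain purifies mostly as a hexamer although the wild type is a monomer. If yours does likewise, you could report up to six nanobodies on a particle that normally carries one, or miss binding because assembly hides the epitope. The cause is unresolved. Retained host peptides might contribute, but removing them would leave any effect of the substitution itself.

So add the wild type before you start. Restore the serine, keeping the same tag and boundaries, and purify both proteins natively, saving every peak. Gram-positive ectodomains can survive this without inactivation. Confirm full length by SDS-PAGE and cleavage of β-casein, with 10 µM of each protein at 37°C. Then size both constructs without nanobody at 10, 50 and 200 µM, and don't reject a monomer because you expected a trimer. Keep the mutant only if it matches. Otherwise, count nanobodies on the wild type, checking on a gel that both partners stay intact.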